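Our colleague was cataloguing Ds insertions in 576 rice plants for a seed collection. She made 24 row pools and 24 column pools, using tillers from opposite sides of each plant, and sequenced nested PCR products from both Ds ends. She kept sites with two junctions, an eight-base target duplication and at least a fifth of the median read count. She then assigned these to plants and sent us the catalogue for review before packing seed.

The retained sites are probably sound, but the catalogue is likely to omit many heritable insertions. Every junction amplifies with its own efficiency, and PCR compounds small differences until genuine insertions differ hundreds of times in yield. One end can vanish while the other is plentiful. Her filters mostly select flanks that amplify well.

A given junction does behave consistently between pools, and her separate tillers supply the replication needed. She should return to the unfiltered reads and proceed as follows.

1. Verify the Ds bases beyond the primer, put both orientations on one coordinate and add their counts.
2. Scale each pool by the mean pool total divided by its own total.
3. Replace the median-based cutoff with a low floor drawn from unrelated pools.
4. Accept sites above it in exactly one row and one column, with either junction. Treat single-axis sites as probably somatic.

She should then measure how many accepted sites are one-ended, since this depends on the protocol, and genotype seedlings for some of those and some faint calls.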